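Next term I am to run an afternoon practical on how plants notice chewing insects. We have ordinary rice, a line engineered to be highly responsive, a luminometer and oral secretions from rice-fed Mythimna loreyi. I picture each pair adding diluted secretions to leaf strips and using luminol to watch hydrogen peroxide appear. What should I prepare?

I mustn't hand out crude secretions. They dull luminol even at 1:500, and students could take a flat line as proof that the leaf sensed nothing.

Ahead of class, I'll dialyze them at a 3.5 kDa cut-off and save the tubing's contents. The worksheet will explain that we are testing the larger molecules only. Pairs will rest strips in sterile water, take a baseline, and add either this preparation at 1:100 or water. The engineered line should give measurable peroxide, and ordinary rice less. Readings follow at one, three and five hours, so I'm booking the whole day.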